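Intestinal cells can leak their contents in a little ethanolic plant extract, yet look intact in much more, possibly because the harmful constituents precipitate. Anyone testing only the top dose would wrongly declare the lower ones safe.

In nuclear magnetic resonance, concentrating a protein should strengthen its spectrum. If it clumps, however, the signals from its folded core vanish and it looks unfolded. Dilution with mild detergent can bring them back.

In both cases, adding more of a poorly dispersing material hides the thing being sought.

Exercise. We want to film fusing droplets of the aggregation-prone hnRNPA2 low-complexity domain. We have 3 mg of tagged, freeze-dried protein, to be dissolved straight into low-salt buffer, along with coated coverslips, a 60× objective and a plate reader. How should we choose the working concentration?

Solution. This material also sticks to itself, so its response may peak and then fall as loading rises. Protein concentration corresponds to extract dose, and fusion to the leakage or the core signals. A rich sample alone could persuade us that the domain never forms liquid droplets.

For hnRNPA2 that is only a suspicion. With the TDP-43 domain, though, extra protein can give smaller, nonfusing droplets and even less turbidity, so that dilution enlarges the droplets and clouds the sample.

Find the lowest concentration that gives droplets and work upward in twofold steps, since the fusion window may be narrow. Match the final pH, image at equal ages, and choose by diameter and the fraction of contacts that merge. If a concentrated sample looks clear, do not assume it is near saturation. Dilute it with the same buffer and watch for several minutes.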